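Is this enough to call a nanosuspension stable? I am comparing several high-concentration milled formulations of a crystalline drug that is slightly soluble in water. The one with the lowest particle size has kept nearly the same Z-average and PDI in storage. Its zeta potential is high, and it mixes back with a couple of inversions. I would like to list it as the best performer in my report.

You could be awarding first place to a sample that has grown needles. A few micron-scale crystals easily evade DLS, and neither charge nor easy remixing rules them out. The lowest size may be the riskiest, since finer particles dissolve more readily and feed crystal growth, especially on warming.

Put remixed, undiluted drops under a microscope at 200× and 500×, keeping them wet. Check fresh material, then sealed samples held ten days at room temperature and 40 °C. Drop any formulation with needles above 2 µm, and only then rank the others.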